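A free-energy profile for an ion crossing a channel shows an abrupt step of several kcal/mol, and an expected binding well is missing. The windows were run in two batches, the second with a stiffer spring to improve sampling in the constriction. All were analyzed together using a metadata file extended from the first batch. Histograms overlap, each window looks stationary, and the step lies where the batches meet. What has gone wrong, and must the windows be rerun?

Most likely, the second batch was analyzed with the first batch's spring constant, carried over when the metadata file was extended. If so, the trajectories are fine and you only need to repeat the analysis.

WHAM or MBAR removes the bias you declare. If you declare too soft a spring, it underestimates the restoring force and attributes the narrow distributions to the underlying landscape. That distorts the slope throughout the second batch, which can erase a well and displace one part of the profile relative to the other. Overlap and stationarity cannot reveal this because they describe only the sampled data.

Compare every metadata line with the force constant and center recorded in the run logs. As a quick check, a stiffly restrained window has a positional variance of roughly kT/k when the bias is half k times the squared displacement. At 300 K, 10 kcal/mol/Å² gives a standard deviation near 0.24 Å, and 40 gives about 0.12 Å. Widths that drop between batches while the listed constant stays the same are the giveaway.

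When correcting the values, check units and the factor of one half, which differs between programs. One kcal/mol/Å² equals 418.4 kJ/mol/nm². Then reanalyze everything together, since mixing spring constants is perfectly valid. The step should disappear, and the well should return if the model supports it.

If the step survives, confirm that both batches used the same coordinate definition and reference atoms. Next, analyze them separately and compare slopes where they overlap. Disagreement despite correct metadata suggests different hydration, ion occupancy or side-chain states. Only then would I rerun anything, starting with four to six windows across the join, seeded from both sides. A smooth profile that still lacks the well points instead to ion parameters or missing neighboring ions.

For future batches, generate the metadata by script directly from the run inputs.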